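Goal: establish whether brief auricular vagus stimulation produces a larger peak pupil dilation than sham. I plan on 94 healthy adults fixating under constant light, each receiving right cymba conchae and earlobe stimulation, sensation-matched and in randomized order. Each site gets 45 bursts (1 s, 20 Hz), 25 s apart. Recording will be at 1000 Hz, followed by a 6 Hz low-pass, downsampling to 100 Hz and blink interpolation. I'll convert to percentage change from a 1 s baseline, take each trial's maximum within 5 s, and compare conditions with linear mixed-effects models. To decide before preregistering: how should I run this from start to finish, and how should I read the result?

Evoked dilation peaks within a few seconds and subsides well before the next burst, so the window, spacing and filter suit it. Trial maxima run positive even from spontaneous fluctuations, but both sites share that bias, so it largely cancels in their difference. I can run this as planned. I'll preregister blink and exclusion rules, match sensation, record both sites in randomized order, and process trials blind to condition, excluding blink samples before filtering. The model will include condition and order, with participant intercepts and condition slopes. I'll report active minus sham in percentage points with its 95% interval. An interval above zero supports greater dilation with cymba stimulation, while one spanning zero shows how large an effect remains plausible.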